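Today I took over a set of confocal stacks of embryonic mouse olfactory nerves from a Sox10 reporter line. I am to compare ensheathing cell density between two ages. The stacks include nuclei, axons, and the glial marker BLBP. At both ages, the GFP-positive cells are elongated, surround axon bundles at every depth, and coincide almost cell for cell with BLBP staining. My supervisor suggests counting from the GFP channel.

Before counting from a reporter, I want to know that it covers the cells of interest. It can fail in the larval Xenopus olfactory nerve, where sox10-GFP shows only a few round, mostly superficial cells of uncertain identity despite anti-GFP staining. There I would use vimentin to find the few hundred fusiform wrapping cells. Even that finding varies among labs, so each preparation deserves its own check.

These stacks already supply that check. The green cells wrap bundles throughout the nerve and match an independent glial marker at both ages. There is no sign of a missing population, so I have no reason to add vimentin staining.

I will count from GFP as suggested. With the files coded to hide age, I will outline matching nerve regions, exclude the bulb, and count each nucleus within a GFP-positive cell once through the stack. Dividing by the outlined volume gives density. I will average the regions within each embryo and compare the ages using embryos as the replicates.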